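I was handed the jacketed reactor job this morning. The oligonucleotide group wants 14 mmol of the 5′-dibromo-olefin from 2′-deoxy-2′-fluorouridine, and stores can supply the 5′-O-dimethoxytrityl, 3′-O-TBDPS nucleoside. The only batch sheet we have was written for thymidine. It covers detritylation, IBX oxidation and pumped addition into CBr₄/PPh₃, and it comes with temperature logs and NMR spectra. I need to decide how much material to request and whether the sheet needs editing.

A good thymidine yield does not carry over to this uridine while its base is unprotected. Most of the batch could become a polar product, possibly because uracil reacts with the aldehyde. That mechanism is unsettled, but a warmer jacket or longer hold would not recover my material.

So I am adding N3 benzoylation at the top of the sheet, while the trityl still shields the 5′-oxygen. I will charge pyridine, 1.8 equivalents of diisopropylethylamine and 1.5 equivalents of benzoyl chloride, and hold for 3–4 hours at room temperature. Workup and detritylation come next. I will release the purified alcohol for oxidation only when its imide NH is absent and I can see the benzoyl carbonyl near 168–170 ppm.

Oxidation and olefination should cost me about half, and the whole route should return about 35%. That means 14 ÷ 0.35 = 40 mmol of precursor, plus extra for a pilot. Hot IBX needs a shield and a safety review at this scale.

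I must also tell the group that their compound will be 104 g/mol heavier. They can keep the benzoyl on, since their final ammonia treatment removes it.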